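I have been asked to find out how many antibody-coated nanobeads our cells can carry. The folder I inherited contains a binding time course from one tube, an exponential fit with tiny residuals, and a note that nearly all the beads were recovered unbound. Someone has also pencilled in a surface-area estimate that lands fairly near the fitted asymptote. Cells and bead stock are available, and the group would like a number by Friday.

It is tempting to copy out the asymptote, but all it tells me is that binding stopped in that tube. Either the cells ran out of room or the suspension ran out of beads able to stick. Antibody coverage and orientation could vary enough that only a few percent bind readily, in which case the leftovers would look like a huge excess while doing very little. I could be low by a factor of two or three.

Does the pencilled estimate help? Close packing gives 0.91 × 4R²/r² for cell radius R and bead radius r, but I can shift the answer severalfold with defensible radii and looser packing. It settles nothing. A longer time course would not separate the possibilities either.

What separates them is giving the same cells new beads. I will start each sample with a million cells in 100 µL of cold PBS plus BSA and 150,000 beads per cell, calculated from our product's particle count. A round will be 30 minutes at 4°C with gentle mixing at 10-minute intervals. Between rounds I will centrifuge at 300 × g for 10 minutes, remove the old suspension, resuspend, and dose again from stock.

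Parallel samples will get one through five rounds. I will wash each twice by spinning, then determine beads per cell by iron assay, with cells included in the bead standards. Antigen-negative cells need identical handling, since background sticking grows with exposure and could imitate a real gain.

I should remember that uneven bead reactivity is only a likely explanation, and the behaviour may differ between suppliers. Rounds also add dose and time, so I will run a single incubation matching both totals.

Friday's number will be the corrected loading at which further rounds make no difference. Unless that equals the inherited value, I will label the old one an apparent plateau and state its dose.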